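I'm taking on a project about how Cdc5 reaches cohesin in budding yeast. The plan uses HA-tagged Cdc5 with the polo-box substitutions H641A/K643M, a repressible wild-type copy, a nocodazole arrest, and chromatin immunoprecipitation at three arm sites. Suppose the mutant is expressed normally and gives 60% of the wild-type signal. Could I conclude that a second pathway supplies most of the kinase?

That arithmetic assigns zero activity to a protein with two altered residues, and nothing in the plan verifies the zero. When inactivation is incomplete, the control keeps doing part of the job, so the activity looks less important than it is. I remember this from plant cells with an inducible gene for making auxin. Leakage without inducer can already promote growth, so comparing induced with uninduced cells conceals the benefit.

My mutant would be the uninduced line, and I'd be naming its leak a new pathway. In fact, losing only the phosphate pincer leaves around 50–70% of Cdc5's signal at cohesin, perhaps because the peptide-binding cleft still holds on. Recruitment nevertheless depends almost entirely on the polo-box and on serines in the cohesin subunit Scc1.

So 60% would not establish another route. I'll add W517F/V518A/L530A, which alters the cleft and should bring the signal close to untagged background, and check its protein level. Since those substitutions might disturb folding, I'll also change Scc1 serines 183, 194, 195, 219 and 220 together to alanine, checking that Cdc5 leaves while Scc1 stays on chromosomes.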